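Calling something inactive does not make its activity zero. In mice, an insertion meant to disable a gene can leave certain retinal cells normal although deleting the gene harms them. The interrupted gene probably still supplies enough function for those cells, which then wrongly seem not to need it.

Likewise, a tail fused to a protein can block its pairing surface even when mutated to serve as an inert control. Being tethered nearby probably lets the weakened tail bind anyway. In both cases, a presumed blank seems still to be working.

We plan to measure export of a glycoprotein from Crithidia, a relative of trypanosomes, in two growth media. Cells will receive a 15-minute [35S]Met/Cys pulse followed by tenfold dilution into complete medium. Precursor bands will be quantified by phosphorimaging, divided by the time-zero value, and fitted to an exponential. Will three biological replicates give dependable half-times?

This fit also rests on an unverified blank.

| Case | Intended stop | Possible remainder | False reading |
|---|---|---|---|
| Mouse | Insertion | Gene function | Some cells don't need the gene |
| Tail | Mutation | Binding | The block is an artifact |
| Chase | Dilution | Labeling | Export is slow |

Dilution leaves incorporation running for up to 30 minutes in some procyclic trypanosome RNAi lines expressing the coat protein VSG, masking precursor loss. Whether Crithidia does the same needs checking. If so, every replicate would be biased, and adding more would only tighten the interval around a wrong value.

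First run a pilot in each medium, with and without cycloheximide, using 10–100 µg/mL as a trial range. Sum cellular and released protein at 0, 5, 10, 20 and 30 minutes. A flat drug-free total permits dilution alone. If it rises, find the lowest dose that stops incorporation and check whether it alters later decay. Then begin with three replicates, with the drug present from the first moment of each chase.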